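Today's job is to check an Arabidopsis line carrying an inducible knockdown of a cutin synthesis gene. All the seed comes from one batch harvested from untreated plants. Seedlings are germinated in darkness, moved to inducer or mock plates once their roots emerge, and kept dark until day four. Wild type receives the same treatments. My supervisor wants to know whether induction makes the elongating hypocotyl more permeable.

A hasty report would get the timing wrong if it treated blue seedlings as proof of faulty sealing inside the seed. That claim requires staining full-sized, immature embryos. Here, though, induction starts after germination and the question concerns the growing hypocotyl, so seedlings are the right material.

I will flood the plates for one minute with 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween 20, rinse gently, and compare hypocotyls as usual. Extra staining after induction, absent from treated wild type, will indicate greater permeability to this dye.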